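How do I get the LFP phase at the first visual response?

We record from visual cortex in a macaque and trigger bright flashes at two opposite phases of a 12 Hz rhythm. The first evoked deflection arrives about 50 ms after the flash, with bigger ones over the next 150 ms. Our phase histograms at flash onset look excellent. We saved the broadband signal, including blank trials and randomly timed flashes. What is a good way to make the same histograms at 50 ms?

Your electrode sums two things, the existing rhythm and the flash response, and after filtering they add like vectors. Where they agree, the angle hardly moves. Where they oppose, amplitude dips until the response wins and the angle flips. Forward-backward filtering can bring that flip early by importing those bigger, later deflections. Your two histograms could thus largely overlap at 50 ms even though the flashes were timed perfectly. Excellent onset histograms are no safeguard.

Use an estimator that never sees beyond the time of interest. For each trial, take the FFT of an unfiltered segment that stops at 50 ms. Set the negative-frequency bins to zero and double the positive ones. Multiply by the complex frequency response of a causal 9–15 Hz band-pass, take the inverse FFT, and histogram the endpoint angles. They should form roughly opposite clusters, although filter lag means they mostly reflect preflash activity and cannot exclude resetting.

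The evidence for this problem comes from human auditory EEG, and weaker responses should cause less of it. Test your preparation by adding the mean random-flash response to phase-targeted blanks and comparing both estimators.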